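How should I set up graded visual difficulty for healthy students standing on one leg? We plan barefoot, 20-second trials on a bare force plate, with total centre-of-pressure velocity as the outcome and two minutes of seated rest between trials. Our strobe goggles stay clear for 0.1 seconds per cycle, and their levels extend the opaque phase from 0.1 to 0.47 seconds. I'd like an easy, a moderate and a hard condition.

**Best answer:** Fatigue is the usual worry, but two minutes of sitting after such brief trials should keep it small.

Look instead at what else changes when you turn the level up. A control that alters two properties of a stimulus can't be trusted to rank its effects, since the response may follow either property or both.

Your goggles hide more of the scene by making each cycle longer, so they also flicker less often. Rapid flicker may be destabilising, or people may abandon vision once it becomes plainly useless. Neither idea has been tested, but choosing a bottom, middle and top level would probably give you three labels for much the same difficulty.

Strobe levels aren't an ordered dose. In healthy adults doing your task, sway has already plateaued by about 50% occlusion. Expect velocity to be nearly half as high again as baseline at both ends of your range. In chronic ankle instability, the faster end may even be worse.

For each setting, calculate occlusion as opaque/(clear + opaque) and frequency as 1/(clear + opaque). Your extremes are 50% at 5 Hz and 82.5% at 1.75 Hz. Treat them as categories. To find real grades, pilot flicker-free dimming, or programmable goggles with milder occlusion at one fixed frequency, alongside eyes-open and eyes-closed trials. Counterbalance the order, and keep three conditions only if their raw velocities separate.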